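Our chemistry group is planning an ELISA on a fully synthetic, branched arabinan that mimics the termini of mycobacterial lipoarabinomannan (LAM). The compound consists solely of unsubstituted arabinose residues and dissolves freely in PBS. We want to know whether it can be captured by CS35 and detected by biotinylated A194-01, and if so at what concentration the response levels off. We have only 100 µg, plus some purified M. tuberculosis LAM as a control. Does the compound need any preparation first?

Dissolve it in PBS and titrate it without pretreatment. With LAM purified from M. tuberculosis cultures, I would recommend deacylation in 0.25 N NaOH, which lowers the concentration needed to saturate this sandwich by about 8- to 10-fold. That reaction removes esters from the arabinan and fatty acids from the lipid anchor. Your compound has neither, so there is nothing for base to remove, and desalting would only cost you material.

Start the day before by coating wells with 10 µg/mL CS35 in PBS at 4 °C. In the morning, wash them and block with 1% BSA for 60 minutes.

While the plate blocks, prepare a stock of known concentration and freeze most of it in small aliquots. Make a broad series of tenfold dilutions for this first plate, as a synthetic fragment need not respond in the same range as whole LAM. Prepare the LAM control in twofold steps from 12.5 ng/mL. It only has to show that the reagents work. Include buffer blanks and a few blocked wells without capture antibody to reveal nonspecific binding.

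Incubate the samples in duplicate for 90 minutes at room temperature. Follow with 250 ng/mL biotinylated A194-01, then streptavidin-HRP for 25 minutes, and finally TMB, washing ahead of each addition. Stop the reaction, subtract the blank, and plot absorbance against log concentration.

If the compound responds, repeat with twofold steps across the rising part of the curve and onto the plateau. If only the LAM responds, remember that a sandwich requires both antibodies to bind at once, which a small glycan may not allow. Test each antibody separately by competition before concluding that its epitope is missing. If the LAM also fails, check the reagents.

Go ahead with the range-finding plate, using the arabinan just as synthesized.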